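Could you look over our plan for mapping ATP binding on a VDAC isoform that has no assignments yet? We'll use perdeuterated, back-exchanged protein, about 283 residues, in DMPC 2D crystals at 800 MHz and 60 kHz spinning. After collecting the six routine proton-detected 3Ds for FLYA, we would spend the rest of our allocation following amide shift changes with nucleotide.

Move some of the nucleotide time into assignment. From those six spectra, even beautifully resolved ones, FLYA will probably assign just a quarter or so of the channel confidently, so many peaks that respond to ATP could be nameless.

Also record either (H)N(CO)(CA)NH with (H)N(CA)(CO)NH, or the 4D (H)COCANH with (H)(CO)CACONH. Running all eight together should reach about half the sequence. Additional spectra offer much smaller returns, so once you have confirmed the assignments by eye, spend the remaining days on ATP and map the changes onto the confirmed residues.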